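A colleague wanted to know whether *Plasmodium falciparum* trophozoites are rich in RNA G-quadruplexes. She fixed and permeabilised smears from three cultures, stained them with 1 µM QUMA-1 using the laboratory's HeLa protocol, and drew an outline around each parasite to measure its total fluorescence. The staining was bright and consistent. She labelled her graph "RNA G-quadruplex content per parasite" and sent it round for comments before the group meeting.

The label claims more than the measurement supports. QUMA-1 is selective for RNA in human cells, but that selectivity does not appear to hold in fixed parasites. Much of their fluorescence is nuclear and removable by DNase, and only some is removable by RNase. Her outlines therefore overcount RNA, and consistent cultures simply repeat the error. The evidence is limited and qualitative, so she needs to check her own material.

She should incubate parallel fixed, permeabilised smears for one hour at 37°C in buffer alone, DNase at about 0.12 U/µl, RNases A and T1, or both treatments. She should then stain with QUMA-1 and DAPI, keeping an extra smear unstained for background. DAPI will locate the nuclei and show whether the DNA was digested.

Among trophozoites of similar maturity, only signal that RNase removes and DNase spares counts as candidate RNA quadruplexes. Until then, her graph should read "QUMA-1 fluorescence", with a note that it probably includes substantial DNA signal.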